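How much of a protein's reported character comes from its dose? I've been reading that some Dictyostelium proteins stop only briefly at the centrosome, the cell's microtubule organiser. Overproduce a tagged version and it seems never to leave, so the timing of its visit is lost.

Then there are hepatitis B core mutants, recognisable by their accumulation in nuclei. Plentiful viral polymerase tends to keep them outside, possibly in packaging complexes, and they look nearer normal. Both times, excess hides something real.

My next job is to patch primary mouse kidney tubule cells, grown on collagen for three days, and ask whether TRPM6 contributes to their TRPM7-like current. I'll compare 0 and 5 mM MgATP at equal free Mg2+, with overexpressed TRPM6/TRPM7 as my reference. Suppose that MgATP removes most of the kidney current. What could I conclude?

My standard is an overproduced protein, so it may lack regulation that the natural one has. Its reported indifference to MgATP resembles that endless stay at the centrosome, though the cause is unresolved. Judging by it, I could wrongly declare TRPM6 absent.

I couldn't conclude that. In mouse trophoblast stem cells, native TRPM6 shifts the IC50 just twofold, from 1.5 to 3.2 mM. At 5 mM, about 30% remains with it and 10% without, so most current disappears either way. Kidney cells may differ. I'll use those figures as starting estimates and titrate MgATP with and without TRPM6 deletion. If TRPM6 contributes similarly, deletion should reduce the current and increase its sensitivity.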